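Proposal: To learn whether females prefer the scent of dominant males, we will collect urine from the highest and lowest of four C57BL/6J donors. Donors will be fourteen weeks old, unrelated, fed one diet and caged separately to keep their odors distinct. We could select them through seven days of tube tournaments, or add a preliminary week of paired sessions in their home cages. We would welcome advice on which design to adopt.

Review: The shorter design treats status as something each donor carries around, ready to be read. But status arises between individuals, and an assay that brings them together for moments probably gives it little chance to develop. Here the separate cages leave the tube as the only meeting place, and winners among such strangers can reverse often for a week. You would still get a first and a fourth, as you would by tossing coins. If females then showed no preference, you might report indifference to dominance without ever having offered them a dominant male's urine.

I recommend the longer design, since territorial encounters can yield the stable hierarchy that you need. After five to seven days of single housing, run a full resident-intruder round robin, with twelve sessions of 30 to 60 minutes, so that every donor both hosts and visits every other. Score fleeing, avoidance, curling up and upright fending. Relative defensiveness foreshadows rank, so don't pick donors for being aggressive or heavy.

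Continue with at least a week of tournaments, two round robins a day. Because other groups have had mixed outcomes, the proposal should commit to testing stability against chance, and to collecting urine only after four consecutive identical rankings.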